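Timing the loss of fluorescent cargo from the Golgi is intended to show which sorting factors drive protein export. Yet removing the factor AP-1 can leave the timing unchanged, since tubules drawn along microtubules still carry cargo away. The defect emerges when microtubules are disrupted too.

Inhibitor tests, similarly, are meant to identify the enzyme that cuts a protein. On endothelial cells, annexin A2 is shortened by plasmin and by a second protease, probably from serum. Inhibit either, and a similar fragment persists. Both assays register completion without distinguishing the means.

Worked case.

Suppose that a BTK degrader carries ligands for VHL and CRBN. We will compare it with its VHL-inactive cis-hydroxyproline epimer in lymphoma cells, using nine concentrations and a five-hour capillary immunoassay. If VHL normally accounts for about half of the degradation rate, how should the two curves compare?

This assay, too, measures a shared endpoint after one path is closed, so the open path can obscure the loss. CRBN stands in for the tubules or the second protease. One might still expect a weaker epimer, but that assumes equal concentrations inside the cell. The epimer can probably achieve greater exposure, although the evidence is narrow. Its curve may overlap the parent's or show higher potency, falsely suggesting that VHL is redundant.

Blocking both routes would not measure VHL's share. Instead, apply the parent itself to matched wild-type and VHL-knockout cells, and collect time courses to compare maximal rates. Check exposure through CRBN, which both compounds bind, by calculating R = IC50(live)/IC50(lysed) from tracer displacement at times bracketing five hours. Given equal lysed values, a lower R suggests that the epimer is more available.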